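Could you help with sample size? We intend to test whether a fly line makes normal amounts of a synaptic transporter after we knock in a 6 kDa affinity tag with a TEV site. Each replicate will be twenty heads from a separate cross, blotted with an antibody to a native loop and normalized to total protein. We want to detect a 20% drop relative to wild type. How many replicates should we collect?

A power calculation would assume that the altered and unaltered proteins give the same signal per molecule. If they don't, every replicate shares the error, and adding more only makes a false difference more convincing.

Your tagged transporter could be such a case. A similarly small tag can spread the Western band of mouse GluA2 and produce a significant apparent deficit at normal abundance. With no known mechanism, I can't say whether flies will do likewise, but you risk a confident report of a loss that doesn't exist.

Plan on two lanes per replicate, one TEV-treated and one mock-treated, for both genotypes. Extract without heating, SDS or cysteine-alkylating inhibitors. Pilot the digest at 1:50 enzyme to protein by mass, pH 8, 1 mM DTT and 30°C for an hour, extending it until the transporter has no tag signal. Check that wild-type signal is unchanged. Then set your sample size from the variation between crosses in the cleaved lanes, and use those lanes for the final abundance ratio.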